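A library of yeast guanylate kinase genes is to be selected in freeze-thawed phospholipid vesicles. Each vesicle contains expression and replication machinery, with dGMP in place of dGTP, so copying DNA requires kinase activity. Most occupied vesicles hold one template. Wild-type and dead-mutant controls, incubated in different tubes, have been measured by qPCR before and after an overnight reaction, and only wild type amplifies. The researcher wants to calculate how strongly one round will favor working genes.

Because qPCR multiplies DNA by E per cycle, template quantity is proportional to E^(−Ct). Amplification is therefore A = E^(Ct_start − Ct_end), and a round multiplies the active-to-inactive ratio by R = A_active/A_inactive.

The denominator depends on the neighbors. Alone, a dead mutant lacks dGTP. Beside producers, it can apparently receive escaped nucleotides, despite their charge and despite single-template loading. Isolated controls thus overestimate R.

It follows that R must be measured in company. Encapsulate each genotype separately, combine them 1:1 after the final thaw, and incubate with external DNase beside unmixed controls. Since the genotypes were never packaged together, extra mutant amplification in the mixture indicates cross-feeding.

Raising R requires better retention, which cholesterol provides by tightening lipid packing. Start with DOPC/DOPE/DOPG/cardiolipin/cholesterol at 35/25.2/8.4/1.4/30 mol%. This may roughly double R, though some feeding will remain. Leakage is inferred and the optimum is unknown, so replicate the test with and without cholesterol. Take the membrane with the highest R that yields enough active DNA.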